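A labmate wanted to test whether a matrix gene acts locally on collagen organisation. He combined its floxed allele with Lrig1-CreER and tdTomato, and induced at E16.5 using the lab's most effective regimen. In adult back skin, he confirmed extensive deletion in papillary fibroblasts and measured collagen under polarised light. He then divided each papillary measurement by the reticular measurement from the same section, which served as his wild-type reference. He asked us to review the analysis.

The reticular layer cannot be assumed to be wild type in these mice. When this driver is induced efficiently at E16.5, recombined cells turn up in reticular dermis, in large numbers in the dermal sheath, and occasionally among Sca1+ cells beside adipocytes. The narrow pattern centred on arrector pili and dermal papilla is what weak induction gives. If deletion alters collagen in both layers, his ratio could hide a real effect.

He should first map recombination through the full skin thickness. For each mouse, he needs the number of reporter-positive PDGFRα+ cells over all PDGFRα+ cells in each compartment, with sheath cells counted on their own. The available evidence is too slight to predict the reticular value. Because a sensitive reporter and a floxed gene may recombine at different rates, he should also test deletion directly in reticular cells.

He should then replace the ratio with separate comparisons for each layer, using identically induced Cre-positive mice without the floxed allele, matched for age and hair cycle. Until then, he cannot attribute any phenotype solely to upper dermal fibroblasts.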